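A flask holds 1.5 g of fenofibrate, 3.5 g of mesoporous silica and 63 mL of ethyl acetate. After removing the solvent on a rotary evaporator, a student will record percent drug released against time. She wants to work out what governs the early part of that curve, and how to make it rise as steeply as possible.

Early release comes mainly from adsorbed, amorphous drug. As solvent leaves, adsorption competes with crystallization. A cool solution saturates sooner, which probably explains why the customary 40 °C under vacuum leaves crystals and slows release markedly. The liquid should therefore stay hot, and since pressure fixes its boiling temperature, vacuum must wait.

It follows that she should boil at 77 °C, vented to the atmosphere, until no liquid shows, then dry below 10 mbar for 30 minutes. Temperature can outweigh solvent choice, and raising it costs no drug content, so it comes before any cut in loading.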